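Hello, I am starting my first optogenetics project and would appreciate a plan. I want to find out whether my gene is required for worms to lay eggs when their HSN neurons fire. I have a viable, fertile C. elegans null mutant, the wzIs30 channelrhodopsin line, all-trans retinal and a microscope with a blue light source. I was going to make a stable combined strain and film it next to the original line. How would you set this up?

Make that strain, but use it to supply fathers. Some wzIs30 homozygotes have misdeveloped HSNs, and your mutation could make this more common, producing a false signaling defect that the original line would not reveal. Heterozygotes normally escape the problem and respond well.

1. Prepare four genotyped strains: mutant and wild type, each with homozygous wzIs30 or without it. All should be homozygous for lite-1(ce314) and lin-15(n765ts).
2. Within each background, cross transgenic males to nontransgenic hermaphrodites. Do this anew for every experiment, as selfing restores homozygotes.
3. Collect late L4 daughters showing YFP, which proves they are cross progeny.
4. Give them retinal for 24 hours, withholding it from control groups.
5. Film about 20 per group through 60 seconds of blue light, scoring eggs, latency and nonresponders.
6. Check HSN cell bodies, processes and vulval synapses in both genotypes. Nobody has quantified the damage, so look for yourself.

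Fewer eggs with intact HSNs supports a signaling role. If the mutant's HSNs are still abnormal, you cannot blame signaling alone.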